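A tracing reporter is meant to show where genetically tagged neurons send their axons. But the neuron must also display the reporter. In the mouse olfactory bulb, one reporter barely shows the main bulb's mitral cells even when they are tagged, possibly because they silence it. A whole pathway drops off the map.

Bacterial geneticists, meanwhile, detect extra copies of a gene by the brightness of a fluorescent marker next door. That works provided the duplication includes the marker. Selection rewards only the gene, so duplications that omit its neighbour thrive uncounted. Both methods attach a condition to being seen, and miss whatever fails to meet it.

Now take a problem in yeast.

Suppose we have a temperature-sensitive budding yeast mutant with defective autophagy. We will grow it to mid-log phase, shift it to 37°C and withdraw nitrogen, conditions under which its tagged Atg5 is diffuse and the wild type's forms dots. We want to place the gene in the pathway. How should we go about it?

The event we care about, like tagging or duplication, is arrival on a membrane. The attached condition is that enough Atg5 arrives at one site to outshine the cytoplasm. Ignore that, and we might put our gene upstream of recruitment when it belongs downstream. The three cases share no molecular mechanism, and swapping reporters, which helps the anatomist, would leave our need for clustering untouched.

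In plant roots, autophagy proteins can look cytosolic while remaining membrane-associated, probably on many very small stalled membranes. To learn whether yeast does this, treat mutant and wild type exactly as for microscopy, with unstarved controls. Lyse without detergent, clear, and pellet membranes at about 137,000 × g. Blot total, soluble and pellet samples for Atg12–Atg5 and Atg18, alongside fraction markers, and measure Atg8 lipidation separately on a urea gel.

Loss from the pellet with steady totals supports failed recruitment or retention. Persistence with reduced lipidation suggests a block after binding. If both persist, suspect an assembly defect that spares lipidation.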